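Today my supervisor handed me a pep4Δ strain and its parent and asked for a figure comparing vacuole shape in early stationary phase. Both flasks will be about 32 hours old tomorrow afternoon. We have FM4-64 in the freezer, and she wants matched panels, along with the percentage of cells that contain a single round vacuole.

Normally I would chase both for 30 minutes, but that log-phase habit would leave dye in transit, looking like vacuole fragments. At this age the parent needs roughly 3 hours, and pep4Δ often remains partly labelled even then, so identical timing cannot guarantee a fair comparison. I will first try 3, 4 and 5 hours, pick each strain's shortest reliable chase against transmitted light, and offset the pulses to image at one culture age. If the mutant never labels cleanly, I will score it by transmitted light and say how often staining failed.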